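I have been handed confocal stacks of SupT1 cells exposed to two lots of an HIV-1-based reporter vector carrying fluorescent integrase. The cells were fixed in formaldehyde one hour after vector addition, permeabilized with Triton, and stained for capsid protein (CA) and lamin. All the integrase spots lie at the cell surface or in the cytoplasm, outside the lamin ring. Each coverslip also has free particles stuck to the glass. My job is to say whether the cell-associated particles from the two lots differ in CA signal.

Can I trust an ordinary CA stain in these T cells? It fails for complexes inside the nucleus, where a coat of CPSF6 keeps antibodies off the capsid. In SupT1, seeing those efficiently takes PF74 on the live cells plus methanol after fixation.

Here, though, every spot is outside the lamin ring. Surface and cytoplasmic particles need no unmasking, so the existing stain suits the question. There is no reason to repeat it with a drug that can itself disturb capsids.

I will segment the spots in three dimensions from the integrase channel, which keeps those with little CA in the analysis. After subtracting background, I will calculate each spot's mean CA intensity and compare the lots at matched acquisition settings. I will also divide by the average for glass-bound particles on the same coverslip, to see whether any difference was already present in the input. Then I will summarize by independent experiment and report the result as CA signal per spot.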